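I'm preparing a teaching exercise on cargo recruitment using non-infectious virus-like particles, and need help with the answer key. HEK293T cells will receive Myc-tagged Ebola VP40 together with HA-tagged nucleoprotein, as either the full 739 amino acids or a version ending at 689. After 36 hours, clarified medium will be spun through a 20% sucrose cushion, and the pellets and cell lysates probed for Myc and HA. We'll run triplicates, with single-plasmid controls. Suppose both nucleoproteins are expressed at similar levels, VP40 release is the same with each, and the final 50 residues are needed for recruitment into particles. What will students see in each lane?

My first question is whether the shortened nucleoprotein could fail simply because it misfolds. The deletion cuts into a folded C-terminal domain, so local disruption is plausible. Collapse of the whole protein is much less likely, because the N-terminal RNA-binding and oligomerization region is separated from that domain by a long, largely disordered stretch. Similar expression also argues against wholesale degradation. Either way, the bands would be the same. I would just word the conclusion as showing that the residues are required, without claiming that they contact VP40 directly.

I also wonder whether nucleoprotein assemblies from dead cells could cross the cushion. They would have to rival the packaged signal to confuse students, which is unlikely with healthy cultures and clarified medium at 36 hours. The nucleoprotein-only lanes measure that background.

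For the key, I expect Myc-VP40 at roughly 40 kDa in both lysate and pellet wherever it was transfected, with equal pellet bands in the two cotransfections. VP40 alone gives no HA band. Each nucleoprotein alone gives an HA band in the lysate, little or none in the pellet, and no Myc band. Full-length nucleoprotein should run at roughly 100 to 110 kDa, above its calculated mass, with the truncated form slightly lower and similarly intense in lysates. With VP40 plus full-length nucleoprotein, both tags appear in lysate and pellet. With VP40 plus the truncation, both appear in the lysate, but the pellet shows Myc with little or no HA.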